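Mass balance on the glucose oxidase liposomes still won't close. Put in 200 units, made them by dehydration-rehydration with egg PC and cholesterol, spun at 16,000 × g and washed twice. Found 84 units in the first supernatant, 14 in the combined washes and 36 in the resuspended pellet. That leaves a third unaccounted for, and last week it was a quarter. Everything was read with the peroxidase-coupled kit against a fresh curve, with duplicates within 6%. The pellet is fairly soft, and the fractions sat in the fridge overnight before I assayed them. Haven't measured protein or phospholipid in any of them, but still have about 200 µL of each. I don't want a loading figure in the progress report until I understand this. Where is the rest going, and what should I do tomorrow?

The missing 66 units are most likely inside the liposomes, assuming you haven't lysed them. Glucose crosses egg PC and cholesterol bilayers slowly, so the kit largely misses trapped enzyme. With a soft pellet at 16,000 × g, some of those vesicles are probably in the supernatant and washes too.

Tomorrow, treat 20 µL of each well-mixed fraction with Triton X-100 at 1% final for 10 to 15 minutes, adding more if it stays cloudy. Dilute into the kit's range and read alongside untreated aliquots, with matching Triton in the standards. Include your enzyme stock, since 200 label units may not be 200 kit units. A rise in the pellet confirms hidden enzyme. A rise in the supernatant means incomplete pelleting, so try 100,000 × g for 45 minutes next time.

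If recovery reaches about 90 to 110%, report encapsulation efficiency as lysed pellet activity over measured input. Otherwise, run a BCA assay with 2% SDS and an empty liposome blank. Full protein recovery points to inactivation during drying, which trehalose should reduce, though it can lower entrapment. Missing protein points to material left on the flask or tubes. A night in the fridge is unlikely to matter.

Next batch, save and lyse an aliquot before spinning, which separates processing losses from washing losses.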